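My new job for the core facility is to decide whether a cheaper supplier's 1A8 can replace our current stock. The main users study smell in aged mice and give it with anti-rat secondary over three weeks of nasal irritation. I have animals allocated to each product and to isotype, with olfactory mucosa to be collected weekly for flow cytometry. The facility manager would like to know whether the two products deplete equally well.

Two products could give matching totals while leaving different cells behind. Nasal neutrophils include a Siglec-F+ population that this regimen may suppress more consistently over weeks than the Siglec-F− population. If the products differ in that balance, switching would change what our users' experiments test.

I'll therefore compare them within each subset. After excluding blood cells with an intravenous CD45 label, I'll identify live CD11b+ singlets by intracellular Ly6G, as either product will obscure the surface epitope. Then I'll partition them on Siglec-F, placing the cut with a fluorescence-minus-one sample.

Each product gets six depletion estimates, covering two subsets at three harvests. Each estimate is 100 × (1 − mean count with that product / mean isotype count at that harvest). I'll supply confidence intervals, cell numbers and frequencies, and agree beforehand how close the products must be for each subset.

Uneven depletion rests on little evidence, and not everyone sees it. I'll check whether it occurs in aged olfactory tissue. If our controls contain very few Siglec-F+ neutrophils, comparing totals will be adequate.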